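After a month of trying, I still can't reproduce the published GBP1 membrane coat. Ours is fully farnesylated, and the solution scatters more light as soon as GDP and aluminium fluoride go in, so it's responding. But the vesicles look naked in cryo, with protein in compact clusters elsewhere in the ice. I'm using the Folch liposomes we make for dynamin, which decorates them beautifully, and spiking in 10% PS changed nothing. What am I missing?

My best bet is the Folch lipid, so try brain polar lipid extract, or add 25% cholesterol to your Folch. Activation exposes the farnesyl group, which can bury itself either in a bilayer or among other GBP1 molecules. With Folch fraction I, GBP1 tends to form free discs and stacks, which would explain both the scattering and the clusters.

Dynamin binding mainly shows that your vesicles are anionic. That isn't enough for GBP1, so extra PS or PI(4,5)P₂ is unlikely to help. The lipid preference may not hold everywhere, so check it with your own batches.

Mix freshly spun protein with liposomes first and activate last. Try 10 µM GBP1 with 0.5 mg/ml lipid in buffer with 5 mM MgCl₂, then add 200 µM GDP, 300 µM AlCl₃ and 10 mM NaF for 10 to 15 minutes at room temperature. Don't substitute GTP, which gives only transient assembly.

Before more cryo, compare Folch, Folch with cholesterol and polar extract by negative stain, alongside a lipid-free sample. Matching clusters there would support solution polymerisation, whereas a coat is a fringe following the vesicle outline. Confirm binding by flotation, because polymers can pellet.

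If everything stays bare, match the exact lipid product and buffer in the protocol you're following, and include vesicles extruded at 50 nm, since curvature may help. Failing that, ask the authors for some of their protein and liposomes to swap against yours.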